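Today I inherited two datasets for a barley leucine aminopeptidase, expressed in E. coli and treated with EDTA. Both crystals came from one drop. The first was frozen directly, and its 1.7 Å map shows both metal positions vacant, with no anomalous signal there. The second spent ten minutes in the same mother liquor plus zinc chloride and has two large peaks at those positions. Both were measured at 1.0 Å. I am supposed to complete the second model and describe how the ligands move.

Do I know what those two peaks are? With this enzyme family I would normally hesitate, because manganese acquired during expression can outlast EDTA and refuse to exchange. It then passes for slightly underoccupied zinc, anomalous peak included. Whenever the sites might already have been filled before zinc arrived, I would need an emission spectrum and a pair of wavelengths around the zinc edge.

Here I can see that they were not filled. The unsoaked crystal from the same drop has vacant sites, and retained manganese would have been obvious in its map. The density appears only after zinc chloride is added, so zinc is the right reading and no further collection is needed.

I will put in two zinc ions, refine their occupancies individually because the soak was short, and look for oxygen contacts near 2.0–2.1 Å. Once the B-factors agree with the surrounding atoms and the residual map is quiet, I will superpose the two models and measure the side-chain shifts.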